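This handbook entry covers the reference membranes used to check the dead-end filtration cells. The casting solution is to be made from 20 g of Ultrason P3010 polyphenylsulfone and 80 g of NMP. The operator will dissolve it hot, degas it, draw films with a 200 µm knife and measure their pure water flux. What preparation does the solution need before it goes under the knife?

The recipe contains only PPSU and solvent. Chilling to about −16 °C is for 20 wt.% PPSU solutions carrying 10–15 wt.% PEG-PPG-PEG, which stay cloudy when heated. Here there is no additive to demix from the polymer.

1. Stir at 120 °C and 800 rpm for 5 hours, because heat speeds dissolution.
2. Degas at 60 °C for 12 hours, because bubbles leave holes in films.
3. Cool the sealed flask to room temperature, so that moisture stays out.
4. Cast as usual without a chill, because the solution is already a single phase.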